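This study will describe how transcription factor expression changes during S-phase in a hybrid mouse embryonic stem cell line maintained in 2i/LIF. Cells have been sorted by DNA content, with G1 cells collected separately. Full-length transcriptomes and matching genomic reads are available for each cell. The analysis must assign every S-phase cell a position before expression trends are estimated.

We will stage cells by percentage of genome replicated, calculated from G1-corrected DNA counts as 100 × replicated bins / analyzed bins. Because progression markers generalize poorly, we will derive ours by fitting log expression against scores of 10–90% with generalized additive models.

Seurat's default labels will not determine exclusions. Its G1 fallback, triggered by two negative scores, may capture most S-phase cells, far exceeding the quarter implied by zero-centered scores. We expect its few S calls early and its G2/M calls late. Supporting evidence is narrow, so we will check both expectations against replication.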